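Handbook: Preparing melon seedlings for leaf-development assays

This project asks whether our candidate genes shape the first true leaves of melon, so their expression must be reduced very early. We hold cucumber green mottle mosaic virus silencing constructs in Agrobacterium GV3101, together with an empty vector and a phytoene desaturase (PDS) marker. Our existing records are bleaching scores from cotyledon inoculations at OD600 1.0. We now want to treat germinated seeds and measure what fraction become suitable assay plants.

The usual approach is to carry the leaf-infiltration density over to the seeds, and it can cut the yield of silenced plants severalfold. When exposure lasts many hours, success often peaks well below OD600 1.0. Too many bacteria may stress the seedling or trigger its defences, but neither explanation is established.

1. Culture each strain for about 24 hours at 28°C, with antibiotics to maintain selection.
2. Collect the cells and resuspend them in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, which primes them for DNA transfer.
3. Bring the suspension down to OD600 0.4. This step deserves the most care. Multiply the volume you need by 0.4 and divide by the stock reading to find the stock volume. A stock at 2.0 needs 10 mL made up to 50 mL with buffer.
4. Soak germinated seeds for one day and sow them. Omit vacuum, wounding, surfactant and antioxidants at first, because contact alone can be enough.
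5. Inspect the true leaves of PDS controls at about two weeks. In melon, expect bleaching a few weeks sooner than after cotyledon inoculation.
6. On first using a cultivar, run replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0 with one soak time. The starting value rests on limited evidence from bottle gourd, so melon may peak elsewhere.
7. Run the empty vector at every density used. A long, heavy inoculation can itself make leaves look bleached and inflate your score.
8. Log survival and keep the density that returns the most usable silenced plants per seed treated, so that dead seedlings count against a treatment.
9. Measure the target transcript by RT-qPCR in leaves of assay age. Bleaching frequency shows how many plants responded, but cannot show the strength of knockdown.

Repeat the density series whenever the host or delivery method changes.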